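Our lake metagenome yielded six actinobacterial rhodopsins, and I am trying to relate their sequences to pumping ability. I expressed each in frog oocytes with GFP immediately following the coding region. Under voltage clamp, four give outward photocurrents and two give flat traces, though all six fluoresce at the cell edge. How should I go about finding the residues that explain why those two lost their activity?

An alignment made now could blame natural substitutions for a defect introduced by cloning. GFP joined directly to the C terminus can shut down an active rhodopsin despite visible surface fluorescence, as can a small epitope. Your four responders do not establish that the other two tolerate it.

Label those two undetermined and rebuild each twice. Leave one copy untagged with its natural ending. Since that copy might travel poorly to the membrane, also assemble rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin's first ten residues, the candidate without any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal, in that order.

Inject sibling oocytes with about 30 ng of cRNA for each old or new construct, including a known pump. After two to three days at 16°C with 1 µM all-trans-retinal, measure photocurrents from −120 to +30 mV.

A response from either rebuild removes that gene from your inactive group. If neither responds, assay untagged protein another way. The precedent is essentially a single rhodopsin, so this comparison is your test of whether it applies.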